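A light-activation transgene is supposed to let you fire a worm's egg-laying neurons and count the eggs. With two copies of one such transgene, though, those neurons sometimes develop abnormally, and we don't know why. You could blame your mutation for a fault that came with the tool. Any reference strain can shape the answer like this.

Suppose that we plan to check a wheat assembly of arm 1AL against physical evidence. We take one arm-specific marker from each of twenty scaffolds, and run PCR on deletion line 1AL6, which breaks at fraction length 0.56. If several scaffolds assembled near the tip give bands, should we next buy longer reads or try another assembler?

Either choice assumes that the reference stock is right and the new work is wrong. But an unrecognised feature of a reference shows up as a flaw in whatever you compare with it. The worm strain lacks something you expected, while this stock has something extra, and it could make you move correctly placed scaffolds inward.

Leave the assembly alone for now. Line 1AL6 retains some markers from beyond 0.61, perhaps translocated elsewhere. Inspecting the shortened chromosome won't settle that, so run all twenty on 1AL3, at 0.61, and 1AL1, at 0.17, with several known distal markers. Confirm that the losses nest, and reopen only those scaffolds that conflict with these two lines.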